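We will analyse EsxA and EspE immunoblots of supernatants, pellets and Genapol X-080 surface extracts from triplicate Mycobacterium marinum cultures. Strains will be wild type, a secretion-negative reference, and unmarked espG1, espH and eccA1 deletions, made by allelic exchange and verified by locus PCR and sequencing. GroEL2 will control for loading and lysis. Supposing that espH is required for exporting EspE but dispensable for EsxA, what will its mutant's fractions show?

Your blots report how much protein is in each fraction, so a band outside the cell could reflect leakage as well as export. If EsxA secretion had actually failed, lysis would have to be substantial to mimic a wild-type band, and GroEL2 should then appear in the supernatant. Conversely, EspE could vanish from the surface because it is unstable without EspH. The pellet helps here, although unexported protein may also be degraded.

A mutation acquired during strain construction could also impair secretion, and locus sequencing would miss it. However, a chance hit disabling ESX-1 would usually stop EsxA export too. One that selectively removes EspE is much less likely, so this doesn't change the prediction. Complementation would confirm the attribution.

Expect the espH mutant to show little or no EspE in the Genapol extract, where wild type should give a strong band, and little or none in the supernatant. EsxA should remain in its supernatant and pellet, whereas the secretion-negative reference should lack secreted EsxA. EspE should be confined to the pellet, possibly at a reduced level, so accumulation is not required. GroEL2 should be comparable across pellets and essentially absent from the other fractions.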